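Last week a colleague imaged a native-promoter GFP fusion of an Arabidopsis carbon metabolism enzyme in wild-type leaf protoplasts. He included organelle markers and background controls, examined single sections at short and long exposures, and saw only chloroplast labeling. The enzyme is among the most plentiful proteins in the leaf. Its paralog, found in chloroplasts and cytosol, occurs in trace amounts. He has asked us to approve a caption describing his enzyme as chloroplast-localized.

A hasty caption could omit a compartment if the tagged protein were scarce and a redundant paralog were abundant. That combination calls for imaging the native-promoter fusion in the paralog's knockout beside wild type, backed by a strong-promoter test. Here the abundances run the other way, since his enzyme dominates and its relative is barely present. Those extra experiments would add little, and his routine controls suit the question. Approve the caption, with the promoter and cell type stated, and let him proceed with the wild-type images.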